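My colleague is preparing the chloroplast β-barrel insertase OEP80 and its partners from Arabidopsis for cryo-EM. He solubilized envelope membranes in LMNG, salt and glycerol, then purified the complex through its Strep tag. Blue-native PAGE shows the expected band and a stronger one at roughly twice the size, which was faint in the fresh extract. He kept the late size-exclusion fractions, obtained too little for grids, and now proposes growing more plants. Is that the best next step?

More plants would feed the same loss. A doubled species that accumulates after extraction suggests artificial pairing in detergent, which is better prevented than fractionated away. He should first consider whether the larger form is native, for example by crosslinking intact membranes, since a native oligomer should be preserved.

Otherwise, he should split a batch and give one half 200 mM arginine, with the pH checked, before adding detergent. He should maintain it through affinity elution and drop it for size exclusion. Arginine favors single copies of fungal mitochondrial SAM, but its effect on this plant complex needs testing.

His leftover protein can supply other candidates. He can heat it with various additives from 20 to 95 °C at 1 °C per minute, following aggregation and unfolding beside buffer and water controls. Hits show only stabilization, so each needs testing from extraction onward, possibly at a lower dose.

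Blue-native PAGE of the final concentrates should decide. He wants the least additive that gives mostly single complexes, with all subunits retained on SDS-PAGE.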